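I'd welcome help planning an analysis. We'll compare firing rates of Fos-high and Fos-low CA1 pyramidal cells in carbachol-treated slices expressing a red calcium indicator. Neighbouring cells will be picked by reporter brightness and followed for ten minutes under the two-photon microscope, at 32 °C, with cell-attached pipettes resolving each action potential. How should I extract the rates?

Whenever unlike groups share a detector, I ask whether an event is equally likely to register in each, since the group with weaker signals can look less active. Your preparation invites that question. Fos-induced CA1 cells give smaller calcium transients per spike in slices, so rates inferred from fluorescence with common settings probably come out too low for them.

That error needs fluorescence to stand in for spikes. Your pipettes record the spikes themselves, and the size of a calcium transient never enters the count. Use your ordinary spike detection on all the electrical traces, divide counts by recording time, and compare the groups with the mouse as the replicate.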